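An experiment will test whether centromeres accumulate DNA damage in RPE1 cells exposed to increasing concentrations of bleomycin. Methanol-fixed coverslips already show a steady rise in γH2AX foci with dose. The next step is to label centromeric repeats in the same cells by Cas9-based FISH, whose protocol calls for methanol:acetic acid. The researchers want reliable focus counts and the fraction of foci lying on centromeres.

A focus is counted when its fluorescence exceeds a threshold. Write its signal as S = H × a × b, where H is the γH2AX present after methanol fixation, a is the fraction remaining when antibodies arrive, and b is the fraction of bound label surviving later steps.

Starting with the FISH fixative extracts histones, making a small. Most foci disappear, and weak responses vanish almost entirely. Staining first keeps a near one, while b stays high enough to preserve counts. Protective formaldehyde is therefore unnecessary, and would probably restrict Cas9.

The sequence follows. Use prechilled 100% methanol for 5 minutes at −20°C, PBS, and 1% BSA. Apply primary overnight at 4°C and fluorescent secondary for one hour at room temperature. Follow with fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, three PBS washes, and FISH at 37°C.

Because contrast and measured colocalization can still decrease, derive thresholds from completely processed cells and compare only like preparations. Support is limited and inconsistent across labs, so confirm that the methanol-only bleomycin curve reappears after acid and again after FISH, particularly at its low end.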